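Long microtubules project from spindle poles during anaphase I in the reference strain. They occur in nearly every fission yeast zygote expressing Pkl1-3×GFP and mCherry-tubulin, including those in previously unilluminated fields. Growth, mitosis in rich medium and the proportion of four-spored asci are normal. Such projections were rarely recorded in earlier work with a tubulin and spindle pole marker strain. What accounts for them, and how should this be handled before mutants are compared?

The likeliest cause is that Pkl1-3×GFP is only partly functional. Pkl1, a kinesin-14, helps anchor microtubule minus ends at the spindle poles with Msd1 and Wdr8. When it is compromised, Cut7-driven sliding can push those ends past the pole as protrusions. Your controls do not clear the tag: it can suffice in rich-medium mitosis yet fall short in meiosis I, abnormal spindles often still yield four spores, and even the deletion grows well. Protrusions in unilluminated fields argue against light damage.

I would separate the possibilities in this order:

1. To test the tag, film the same mCherry-tubulin background with untagged Pkl1, Pkl1-3×GFP and a pkl1 deletion side by side. Include mitotic cells in the mating medium to separate the effects of medium and division type. Protrusions in only the tagged and deletion strains point to loss of function. Remake the fusion with a single monomeric fluorophore and flexible linker, or tag the other end under the native promoter, and retest in meiosis I.
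2. The tubulin marker may be responsible if its fluorophore or expression differs from the earlier one. In that case, projections will persist with untagged Pkl1. Return to the earlier construct or lower its expression.
3. A background mutation or better detection could explain the difference. Film the earlier strain with the current settings. If it also shows projections, they were probably missed before or depend on the conditions. If it doesn't, backcross the reference and see whether they segregate with either tag.

Score about 30 zygotes per strain blind, over two or three days, recording projection frequency and length at matched spindle lengths. Compare each spindle phase too, since this fusion can also shorten the metaphase I spindle and prolong that phase. Make sure both mating partners carry the same pkl1 allele, since a wild-type copy could mask the defect. A nuclear envelope marker helps, because intranuclear protrusions push the envelope outward, whereas cytoplasmic astral microtubules do not.

Hold off on comparing mutants in this background, as impaired Pkl1 could enhance or suppress their phenotypes, notably those of cut7 alleles. If no fusion behaves normally, measure phenotypes with untagged Pkl1 and the earlier markers. Use the fusion only for localization in phases that match the untagged control, most likely assembly just before the metaphase plateau, and state that its levels may differ from native Pkl1.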